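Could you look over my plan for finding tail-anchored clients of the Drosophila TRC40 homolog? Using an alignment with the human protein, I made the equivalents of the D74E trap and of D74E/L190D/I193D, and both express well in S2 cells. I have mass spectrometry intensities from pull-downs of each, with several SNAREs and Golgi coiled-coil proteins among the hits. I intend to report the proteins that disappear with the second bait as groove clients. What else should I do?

Keep the proteins that remain, too. The aspartates create a negative patch that may admit some transmembrane segments while excluding others. In human TRC40, this mutant loses ordinary clients but retains golgins with a central transmembrane histidine.

1. Inspect the fly segments and flag central histidines as predicting retention. Backup pathways are no guide, since a protein can do without TRC40 and still bind its groove.
2. Build the equivalent of D74E/L190K/I193K. Run it beside your two baits, wild type and empty vector, using ultracentrifuged cytosol without detergent or crosslinker.
3. Divide client signal by bait signal, compare with the plain trap, and look for gains as well as losses. Confirm by blotting.
4. Read loss with aspartates as ordinary groove binding. Retention with aspartates but loss with lysines suggests charge-sensitive groove binding. Retention with both suggests another mode, possibly chaperoning.

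The histidine pattern rests on a few related human golgins and may not carry over to flies. Replace the histidine in a retained hit to see whether it matters.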